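Conditions strong enough to cause one molecular change often cause another. Heated electrospray is meant to turn sugar-bearing peptides into ions for weighing. It can also strip off sugars, probably as the droplets form and dry, making large forms seem scarcer than they are.

Likewise, a maleimide dye is meant to label a protein's cysteine. With that site blocked and the incubation prolonged, it labels amines, yielding a convincing but incorrect probe. Both procedures create plausible impostors.

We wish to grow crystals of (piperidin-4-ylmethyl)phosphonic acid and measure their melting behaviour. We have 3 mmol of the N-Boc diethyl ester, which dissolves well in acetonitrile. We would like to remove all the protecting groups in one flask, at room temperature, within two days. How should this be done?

Simultaneous deprotection exposes one group while reactive fragments leave another, inviting a second reaction. Bromotrimethylsilane, the natural reagent, liberates ethyl bromide, which like the dye can attach to an amine. As in the spray, the desired form dwindles while a near relative grows, here an N-ethyl impurity that is hard to remove.

Gentler settings help the spray, but room temperature and omission of base do not reliably prevent this alkylation. Use 3-mercaptopropyl silica and triethylamine together to intercept the ethyl bromide. As a small first attempt, slurry the substrate in dry acetonitrile under nitrogen with three to four equivalents each of thiol and base. Add eight equivalents of bromotrimethylsilane at 0 °C, and stir at room temperature for 12–48 hours. Filter, evaporate, hydrolyse in aqueous methanol and desalt, then inspect the proton spectrum for N-ethyl signals.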